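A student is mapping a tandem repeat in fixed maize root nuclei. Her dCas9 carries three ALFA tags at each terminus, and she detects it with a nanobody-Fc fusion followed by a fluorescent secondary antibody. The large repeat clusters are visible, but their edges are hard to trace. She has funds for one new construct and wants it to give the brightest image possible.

**What should she build?** She should put six tags at each terminus. Expect about double the brightness, because two-layer detection scales almost proportionally between three and twelve total tags.

**Would twelve per terminus be better still?** No, expect weaker labelling and higher background, possibly because so many tags impair dCas9.

**Could she just add short spacers between her existing tags?** No, short linkers bring no measurable gain, so she needs extra copies. These rules rest on narrow evidence, and she should check by staining with both proteins at equal concentrations.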